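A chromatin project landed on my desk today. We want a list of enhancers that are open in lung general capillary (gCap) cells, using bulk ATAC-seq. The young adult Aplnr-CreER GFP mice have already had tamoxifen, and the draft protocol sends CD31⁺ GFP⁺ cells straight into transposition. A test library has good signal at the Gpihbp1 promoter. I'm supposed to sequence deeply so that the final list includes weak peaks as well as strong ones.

A rushed list could credit capillaries with arterial and venous enhancers. A small peak might be slightly accessible in every gCap cell, or wide open in a few cells from other vessels. Deeper sequencing would detect both more confidently without telling them apart.

I should expect such cells, because this driver puts a few percent of its tissue labeling in arteries and veins, up to the large ones. The tiniest vessels may escape imaging, and I have no purity measurement for the sort. That Gpihbp1 peak is no help, given that labeled venules also use the gene. For now, "gCap-enriched" is all I can claim.

Since weak peaks are part of the job, extra gating is worth testing. I'll stain CD157 to remove venous cells and Kit to favor gCap cells, setting cutoffs from fluorescence-minus-one tubes. Before transposing anything, I'll extract RNA from the starting population, the CD157⁻ Kit-high cells and the discards. I want Slc6a2, Amigo2 and Gja5 depleted with Aplnr retained. Should that fail, I'll propose single-cell ATAC-seq and call peaks from the gCap cluster.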